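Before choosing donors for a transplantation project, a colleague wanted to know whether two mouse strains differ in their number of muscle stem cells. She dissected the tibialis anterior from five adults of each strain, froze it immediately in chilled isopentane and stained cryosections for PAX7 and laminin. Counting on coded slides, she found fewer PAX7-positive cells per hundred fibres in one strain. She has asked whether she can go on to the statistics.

Yes, these counts can be analysed as they stand. Low numbers deserve suspicion when cells have been released from live muscle with warm enzymes, because that treatment switches on p38 and JNK and costs viable cells. Such preparations need both kinases blocked and a brief digest. Her muscles went straight from the animal to freezing and were never dissociated, so no such loss occurred. She should average the sections within each animal, compare the strains and report the difference in abundance with its confidence interval.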